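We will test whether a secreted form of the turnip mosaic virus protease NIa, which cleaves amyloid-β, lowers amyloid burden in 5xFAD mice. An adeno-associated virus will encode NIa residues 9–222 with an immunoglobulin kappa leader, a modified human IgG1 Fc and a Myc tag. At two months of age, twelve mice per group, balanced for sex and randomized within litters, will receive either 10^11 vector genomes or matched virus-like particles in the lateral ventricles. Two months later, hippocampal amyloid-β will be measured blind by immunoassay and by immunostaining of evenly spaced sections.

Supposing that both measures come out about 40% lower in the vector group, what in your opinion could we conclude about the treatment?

Let's imagine that our conclusion later proved wrong, and work back to what the particle control could have missed. Those particles match the capsid and the injection, but they make no protein.

One possibility is that the protease was never working. NIa is a cysteine protease that normally folds inside plant cells, and we are sending it through a compartment where oxidation or glycosylation could inactivate it. The fusion might still bind amyloid-β, or its expression might stir microglia into clearing deposits. Active enzyme might also cut the precursor protein on its way to the surface. These are credible alternatives to cleavage of extracellular peptide, but in each case the treatment would still have lowered amyloid.

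Could the fall itself be an illusion? Cleavage or bound fusion protein could hide antibody epitopes in both assays. However, we would need to conceal about 40% of the signal, much of it in packed fibrils, and the concealment would have to survive the usual denaturing extraction and antigen retrieval. That seems unlikely, and a fibril dye on spare sections would check it.

We might also have damaged the neurons that produce the peptide. To explain the whole effect, we would probably need a substantial loss of neurons or transgene expression. That is not the likeliest outcome at this commonly used dose, and neuronal staining and a precursor protein blot would reveal it.

So we could reasonably conclude that this vector lowers hippocampal amyloid-β by about 40% at four months in 5xFAD mice, relative to matched particles. Because we treated as deposition was beginning, this supports reduced accumulation, without establishing removal of old plaques or cognitive benefit. To claim that NIa proteolysis is responsible, we would need a catalytically inactive fusion expressed at a similar level, ideally with detection of the cleavage products.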